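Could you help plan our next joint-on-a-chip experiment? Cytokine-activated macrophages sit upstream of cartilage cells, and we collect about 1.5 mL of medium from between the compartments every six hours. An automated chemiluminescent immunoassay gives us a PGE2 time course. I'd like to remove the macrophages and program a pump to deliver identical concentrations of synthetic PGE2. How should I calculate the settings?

Your pump needs absolute concentrations, and the analyzer may exaggerate them. Activated macrophages shed several cyclooxygenase products that a PGE2 antibody might recognize, whichever instrument reads it.

Split and snap-freeze each cell-free fraction, then send 1 mL to a lipidomics core for liquid chromatography with tandem mass spectrometry. Two requests matter most. They must add 2–3 ng of PGE2-d4 ahead of extraction to account for losses. They must also demonstrate separate PGE2 and PGD2 peaks, because both appear at m/z 351.2→271.1 in negative mode. The internal standard appears at 355.2→275.1.

Include medium blanks and known spikes, and require a signal-to-noise ratio of at least five with seven or more points per peak. Once calibration has converted area ratios to mass, program each interval as follows:

Target (nM) = 2.84 × PGE2 (ng) ÷ sample volume (mL).

Experience with this bias differs among groups, so test your analyzer on the retained portions. Compare the methods throughout the time course, since the lipid mixture may shift and a single correction could distort your profile.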